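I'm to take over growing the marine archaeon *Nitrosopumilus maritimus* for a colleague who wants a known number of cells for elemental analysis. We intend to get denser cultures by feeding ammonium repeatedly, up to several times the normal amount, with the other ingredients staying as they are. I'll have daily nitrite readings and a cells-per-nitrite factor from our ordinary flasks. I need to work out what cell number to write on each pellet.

Nitrite readings arise from cells oxidizing ammonia for energy, and the product accumulates whether or not they divide. Our factor therefore holds only while each mole oxidized yields the same number of new cells. In an ammonia-oxidizing archaeon fed extra ammonium, cell numbers can level off while nitrite keeps climbing. I don't know whether this species does that, so I'll measure it. Otherwise I could overstate the cells in a pellet and understate every element per cell.

I'll count stained cells in the same samples I use for nitrite, sampling most closely over the last feeds and at harvest. Then I'll plot cells against nitrite. If the line stays straight, our conversion serves over that range. If it flattens, the later nitrite tells me nothing about added biomass.

In that case I'll set up replicate tubes with ammonium, leaving some untreated, giving some pyruvate at 1 mol per 2 mol of total ammonium, and giving others trace elements plus iron. After following cells and nitrite for several days, I'll scale up whichever addition restores growth. Each pellet's label will come from its harvest count multiplied by the volume collected.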